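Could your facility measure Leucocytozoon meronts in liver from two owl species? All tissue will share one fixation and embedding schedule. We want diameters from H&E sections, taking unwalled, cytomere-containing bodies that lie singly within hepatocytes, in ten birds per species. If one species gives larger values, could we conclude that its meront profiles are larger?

Unequal shrinkage would be the usual worry, but your shared processing addresses it. You are measuring objects picked out by eye, which can let in things of similar shape, as when stained blobs are counted as viable pollen grains. With Leucocytozoon, a vessel wall can enclose many meronts and make them resemble a single 300 µm megalomeront.

That error needs a shared wall around several parasites. Your objects have no wall, and each sits alone inside a liver cell, so no vessel is supplying the boundary that we would measure.

We can therefore use ordinary H&E morphometry, with no actin staining. We will measure each profile and compare species with the bird as the replicate. A clear difference would support your conclusion for these samples.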